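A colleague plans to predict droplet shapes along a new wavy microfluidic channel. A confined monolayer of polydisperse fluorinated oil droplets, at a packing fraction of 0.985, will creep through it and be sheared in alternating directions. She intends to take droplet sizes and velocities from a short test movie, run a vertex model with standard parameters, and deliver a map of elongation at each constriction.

The map depends on when droplets stop stretching and start trading neighbors, and the standard cutoff gets that elongation wrong despite following its trend with packing. It assumes that junctions touch before a swap. Droplets may well swap sooner, though direct measurements of the onset are lacking.

She should use the test movie to plot the reversible fraction, meaning the part of the shear that changes droplet shape, against elongation along the shear. The 0.5 crossing is the yield elongation. To calibrate the model, she would match it by varying α in ℓ = α√((1−φ)/ρ), where ℓ is junction center spacing, φ is measured packing and ρ is droplet number per area.

She should expect α near 4 instead of 2. Yet simulations start to fail at ℓ√ρ = 0.3, which her packing reaches at about α = 2.4. Unless a good fit lies below that, she should predict shapes directly from the measured reversible fraction and velocities, and release the map once that calculation reproduces the filmed outlines.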